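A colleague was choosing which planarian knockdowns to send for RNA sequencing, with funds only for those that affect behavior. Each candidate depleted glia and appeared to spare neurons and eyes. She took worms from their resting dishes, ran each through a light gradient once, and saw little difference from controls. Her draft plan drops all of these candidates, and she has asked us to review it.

Keep the candidates until they have been tested after prolonged stimulation. Animals short of glia can navigate well when rested, so this screen could discard real hits. Take a fresh baseline, apply 20 minutes of shaking at 50 to 100 rpm beneath an LED lamp, and reassay without a pause. Treat controls identically and avoid heating. Prioritize knockdowns whose performance falls further than that of controls, counting nonarrivals too. The method rests on little evidence, so verify beforehand that healthy worms still find the dark after this treatment.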